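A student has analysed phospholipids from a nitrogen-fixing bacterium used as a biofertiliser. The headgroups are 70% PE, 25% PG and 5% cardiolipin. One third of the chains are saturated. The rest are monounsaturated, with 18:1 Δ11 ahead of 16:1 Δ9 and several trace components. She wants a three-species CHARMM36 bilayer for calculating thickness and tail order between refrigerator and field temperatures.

Fatty acid analysis detaches chains and pools them. A lipid with mole fraction xᵢ and Nᵢ chains contributes xᵢNᵢ to the pool. If nᵢ of those chains belong to a class, that class's measured share is

f = Σxᵢnᵢ/ΣxᵢNᵢ.

Putting palmitoyl at every sn-1 position makes nᵢ = Nᵢ/2, forcing 50% saturation at any mixing ratio. Reaching one third therefore requires lipids richer in kinked chains. With 70% POPE, 25% DOPG and 5% tetraoleoyl cardiolipin,

f = 0.70/(1.40 + 0.50 + 0.20) = 1/3.

However, this sum ignores differences within each class. Mixed lengths and kink positions pack poorly, so representing them all by native Δ11 can leave excess order, especially in the cold. A kink nearer mid-chain disrupts packing more and can compensate. That is why these three lipids carry 18:1 Δ9.

The counting is exact, but the compensation is empirical, and results vary between laboratories. She should compare area, thickness and trans dihedral fraction with a full-composition simulation across her range, using microsecond replicates at the lowest temperature and checking both values and slopes.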